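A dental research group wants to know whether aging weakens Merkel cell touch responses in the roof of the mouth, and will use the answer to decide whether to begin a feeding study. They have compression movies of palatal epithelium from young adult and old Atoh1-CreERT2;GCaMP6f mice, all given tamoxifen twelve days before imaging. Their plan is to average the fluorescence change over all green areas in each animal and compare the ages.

**Question 1. Would a smaller average in old mice show that their Merkel cells had weakened?**

No. In adult oral epithelium, the bulk of this driver's label can lie outside Merkel cells. Those other cells, probably keratinocytes, produce their own compression responses, which can be larger and travel as waves. A decline could therefore reflect a change in those cells, or in the mixture labeled, and the feeding study would pursue the wrong cell type.

**Question 2. What must the group establish before comparing ages?**

They must show that the label identifies Merkel cells at both ages. They should stain whole mounts for GFP and keratin 8 (K8), then calculate specificity = double-positive/GFP-positive and coverage = double-positive/K8-positive. Areas can replace counts where outlines merge. Specificity matters most, because it determines whose activity is being compared.

Little is known about how the labeling varies among alleles and schedules, so their line might pass. If it fails, they should move to VGLUT3-Cre and validate that at both ages, bearing in mind that it labels some sensory neurons too. The old movies then support claims only about labeled epithelium, unless particular responders prove K8-positive.

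**Question 3. How should they obtain the numbers for their decision?**

Using the validated line, they should peel the flat palate behind the rugae after 1–1.5 hours of dispase at room temperature. It goes basal side against a coverslip on an inverted microscope, beneath a consistent thickness of 1.5–2% low-melting agarose. A flat probe delivers progressively deeper one-second compressions every 45–90 seconds, and 75 mM KCl then identifies living cells.

After registration, removal of defocused frames, and background subtraction, they calculate (F − F0)/F0 relative to baseline F0 for separate cell bodies of about 9–12 µm. Irregular patches and cells that stay bright are excluded. Finally, they compare amplitudes and responding fractions between ages, treating each mouse as one replicate.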